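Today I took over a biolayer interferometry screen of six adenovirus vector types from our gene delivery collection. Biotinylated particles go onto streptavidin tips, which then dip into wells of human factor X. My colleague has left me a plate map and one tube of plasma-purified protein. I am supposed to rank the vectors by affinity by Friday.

Using tips changes nothing about what is in that tube. Any active factor Xa could skew some types and leave others untouched, scrambling my ranking despite the common stock. I will inactivate it covalently with 125 µM GGACK for 30 minutes on ice, dialyze into calcium-containing binding buffer, and requantify the FX before filling wells for all six. The warning comes from informal experience with surface plasmon resonance, without an established error size, so I will also compare inhibited and mock-treated protein on freshly loaded tips for each vector.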